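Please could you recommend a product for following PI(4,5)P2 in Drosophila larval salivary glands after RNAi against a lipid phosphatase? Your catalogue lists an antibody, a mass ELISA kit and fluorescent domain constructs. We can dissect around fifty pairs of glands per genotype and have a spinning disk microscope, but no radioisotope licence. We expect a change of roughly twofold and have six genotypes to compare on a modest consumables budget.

I recommend the fluorescent PLCδ1 PH domain construct. Salivary gland cells are large and image well on a spinning disk, a twofold change should be detectable, and running costs are low. Before ordering a plasmid, check Bloomington for an existing UAS-PLCδ-PH-GFP stock, as crossing it in is cheaper and quicker than making transgenics.

Dissect stage-matched third instar larvae in Schneider's medium, mount with a spacer, and image within about twenty minutes at fixed settings. Measure the background-subtracted membrane to cytosol ratio in five cells per gland from ten to fifteen larvae per genotype, across three crosses, averaging per larva. Include a control RNAi so that the number of UAS transgenes matches, and pilot your strongest knockdown first. The ratio is not linear with lipid amount, and if control cytosol is already nearly dark, a lower affinity Tubby reporter will show increases better.

The antibody is the better choice if the crosses are awkward or you suspect an internal pool, although staining depends heavily on fixation and permeabilisation, so process all genotypes together.

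The ELISA measures total amount, but fifty pairs may give too little lipid for reliable replicates. Keep it for confirming your best hit, after testing a dilution series of control extract.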